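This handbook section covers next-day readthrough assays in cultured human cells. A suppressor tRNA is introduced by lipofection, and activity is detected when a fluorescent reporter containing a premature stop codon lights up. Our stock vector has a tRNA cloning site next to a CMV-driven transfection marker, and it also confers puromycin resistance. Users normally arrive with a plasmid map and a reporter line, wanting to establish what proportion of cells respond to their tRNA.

The stock vector places two Pol II cassettes on the same molecule as a Pol III gene. A strong cassette in that position can reduce the proportion of responding cells severalfold, to less than 2% at 20 hours. Routine quality checks miss this because marker frequency and responder brightness can remain close to normal.

1. Clone the tRNA into a backbone lacking both the marker and the puromycin cassette, and co-transfect the marker separately. This step matters most, because it removes the neighboring Pol II activity.
2. If a single vector is unavoidable, test a weaker Pol II promoter. Do not spend time inverting the marker, as tandem and convergent versions are similarly affected.
3. Run a small comparison of tRNA alone, the stock construct and the two-plasmid mix. Match copy numbers and equalize mass with promoterless filler so that dose cannot explain a difference. This also checks that splitting preserves tRNA output, which should not be assumed.
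4. Include marker alone to define background readthrough. Include a full-length construct with its Pol II cassettes inactivated to distinguish transcription from plasmid size.
5. Read samples at around 12 hours and at the planned endpoint, because a modest early deficit can deepen.
6. Report responders as a percentage of all live cells, and list their intensity separately. Intensity alone omits every cell that failed to respond.
7. Calculate the harvest as desired events divided by the product of positive fraction and recovery. For 15,000 events at 1.5% positive and 50% recovery, harvest two million cells. Use your pilot fraction once you have it. Before then, allow a tenfold reduction from the tRNA-only fraction for combined vectors, purely as a planning margin.

Support for this guidance is limited to closely spaced promoters during the first day of transient expression, with tRNA output inferred from readthrough. It is untested for integrated or viral constructs. Marked U6 and H1 vectors often work adequately, so measure their output before replacing them.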